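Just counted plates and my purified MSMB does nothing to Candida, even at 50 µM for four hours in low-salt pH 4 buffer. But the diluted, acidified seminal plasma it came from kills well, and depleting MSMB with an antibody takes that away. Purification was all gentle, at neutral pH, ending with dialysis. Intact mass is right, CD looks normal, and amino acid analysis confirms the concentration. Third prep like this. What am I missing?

My best bet is that your MSMB is intact but carrying calcium, which blocks its killing. Neutral dialysis doesn't remove bound calcium, and purified protein can stay inactive even at pH 4. Neither denaturing MS nor CD would reliably reveal it.

Repeat your assay with 50 µM MSMB premixed with 50 µM EDTA, beside protein alone, buffer alone and EDTA alone, since EDTA can itself inhibit fungi. If killing returns, add 0.5 mM calcium chloride to one MSMB plus EDTA tube and 0.5 mM magnesium chloride to another. Only calcium should abolish it. If killing doesn't return, try 100 µM EDTA with its own control.

Failing that, the killing may need a processed form or a partner. Acidifying seminal plasma activates proteases, notably progastricsin, which could release an active fragment. Add purified MSMB back to depleted plasma at its original concentration, then acidify, with and without about 10 µM pepstatin A. Include each component alone, a solvent control, and whole plasma given pepstatin before or after acid incubation.

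Rescue that pepstatin blocks points to cleavage. Look for fragments by LC-MS, both reduced and unreduced because disulfides can hold cut pieces together, then test synthetic candidates. Rescue despite pepstatin suggests a partner or another protease, so repeat with heated plasma and a 3 kDa filtrate to narrow it down.

No rescue suggests that the antibody removed the real agent alongside MSMB, possibly an existing fragment. Elute the beads, assay and identify what comes off, and check a control IgG depletion.

I'd hold off on a fourth prep, as the three you have may well be usable.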